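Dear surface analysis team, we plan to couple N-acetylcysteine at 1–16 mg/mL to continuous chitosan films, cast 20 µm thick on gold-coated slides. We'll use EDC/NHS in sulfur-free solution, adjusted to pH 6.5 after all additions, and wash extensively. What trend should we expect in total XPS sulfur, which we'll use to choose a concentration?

Dear colleagues, most people would ask whether so much acidic reagent will dissolve the chitosan, but your final pH adjustment takes care of that.

A subtler issue is that an overall signal exaggerates grafting if the reagent also collects somewhere else within view. On films of 10–20 nm, excess thiol seems to displace chitosan and bind the gold, making coating loss look like better loading. That requires the metal interface to lie close to the analysed surface. Your films are about a thousand times thicker, and XPS samples only the outer 10 nm or so, leaving the gold far out of range.

Expect sulfur to rise with surface loading and probably flatten as coupling reaches its limit. Book our standard analysis, and select the lowest concentration that reaches the plateau.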